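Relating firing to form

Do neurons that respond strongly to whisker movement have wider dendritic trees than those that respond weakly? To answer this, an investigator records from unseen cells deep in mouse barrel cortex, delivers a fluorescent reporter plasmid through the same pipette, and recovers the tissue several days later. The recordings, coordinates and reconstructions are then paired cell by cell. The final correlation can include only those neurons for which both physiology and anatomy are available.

Record and electroporate with potassium gluconate internal solution. Conventional extracellular saline can provide good recordings yet no anatomy to pair with them. Carry the plasmid in 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. End each approach at an 8–10% resistance increase, and test silent contacts for evoked spikes so that quiet neurons are retained. Since the evidence is slender, confirm recovery in a few brains; a saline protocol already validated in your preparation can stand.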